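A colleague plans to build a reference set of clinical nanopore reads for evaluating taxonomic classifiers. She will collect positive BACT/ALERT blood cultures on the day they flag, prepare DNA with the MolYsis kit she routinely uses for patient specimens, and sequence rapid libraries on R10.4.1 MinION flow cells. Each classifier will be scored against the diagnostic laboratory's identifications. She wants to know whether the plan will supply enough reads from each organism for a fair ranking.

The usual approach to patient specimens is to strip out human DNA first, but here it risks the whole read set for a modest return. Once a bottle flags, typically only about a third of its bases are human. Even removing all of them would raise microbial output by just 60% or so. Meanwhile, both MolYsis and QIAamp DNA Microbiome have given dilute, impure extracts and no usable nanopore sequence in one laboratory, and possibly elsewhere. Such extracts are also said to kill pores on loading. Without reads, she has nothing on which to score a classifier.

I recommend these changes.

1. Take 1–1.5 mL of untreated broth within 28 hours of flagging, and extract it with the QIAamp BiOstic Bacteremia kit. This takes 1.5 hours and is the change that matters most.

2. Measure purity. If A260/230 is under 2.2 or A260/280 is under 1.8, clean with 1.8× AMPure XP beads. The beads are reported to help BiOstic extracts with a low A260/230, but they do not rescue extracts from the two depleting kits.

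3. Pool about twelve rapid libraries per flow cell and sequence normally. This setup identifies both bacteria and fungi. Adaptive sampling against human DNA gives assemblies a slight early lead that reverses by eight hours, so leave it off.

4. Remove human reads computationally, for example with default NoHuman, and give every classifier the same filtered files.

5. Inspect the first several bottles. If most bases are microbial or depth arrives in time, continue, making up any shortage with longer runs or smaller pools.

6. Try depletion only if human bases dominate and depth is inadequate. Barcode pure depleted and direct extracts from the same bottles, and load equal amounts together on a spare flow cell. Switch only if the pores survive and depletion delivers more microbial bases.

She should drop MolYsis from this project and build the read set from direct extracts.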